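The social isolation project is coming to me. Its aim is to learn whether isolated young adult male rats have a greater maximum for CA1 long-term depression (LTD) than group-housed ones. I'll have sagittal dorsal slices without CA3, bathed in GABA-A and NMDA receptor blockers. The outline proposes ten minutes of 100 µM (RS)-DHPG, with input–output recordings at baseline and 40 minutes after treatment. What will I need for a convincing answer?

Dorsal slices like mine have an EC50 around 120 µM, so the proposed treatment gets only about halfway to maximal LTD. Isolated rats could show more depression simply by being more sensitive to DHPG. I need the top of each group's curve.

That means budgeting separate, position-matched slices for seven conditions: no drug, 10, 30, 100, 300, 1,000 and 3,000 µM. I'll dissolve the powder straight into saline on the day and check the pH.

From stimuli spanning one to ten times threshold, I'll get the gradient of field EPSP slope against fibre volley amplitude. Percentage LTD will be 100 × (1 − post-drug gradient / pre-drug gradient).

The high concentrations must leave volleys steady, and their LTD must be prevented by blocking mGlu1 and mGlu5 together. If 1 mM fails either requirement, I'll try again at 300 µM.

Once my two highest concentrations agree, I'll fit variable-slope curves. I'll report the EC50s on their own and claim greater capacity only if isolation raises the fitted maximum.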